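Dear student,

A genome analyst would naturally assume that two identical proteins, binding DNA together, want two copies of the same sequence. Yet when they sit very close, one partner can prefer quite different bases, and searching for two copies can miss the commonest paired site.

Likewise, peptide researchers recognise β-sheets by an X-ray peak at 4.8 Å. Some fibrils lack that peak, possibly because they pack obliquely, although infrared spectroscopy shows that the sheets are there. In both fields, a familiar signature gets mistaken for the thing itself.

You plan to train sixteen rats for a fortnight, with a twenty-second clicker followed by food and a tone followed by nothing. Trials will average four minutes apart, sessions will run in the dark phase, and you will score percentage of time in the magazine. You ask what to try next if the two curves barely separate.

You would also be trusting one signature, and anything expressed otherwise would pass for nothing. A long stay is your expected sequence or peak, while a flurry of visits or a prompt arrival is the overlooked variant. You could declare failure in rats that know the task. As it happens, sparse rewards tend to favour entries over waiting, which neither analogy could have told you.

Before extending training, rescore the records. Rats on the same schedule put their discrimination into different measures, and the best one for the last cohort may not suit yours. Give each rat a table with one row per trial and columns for entries, time and cue duration minus first-entry latency. Z-score each column with cues and sessions pooled, since separating them would erase the differences you want. Fit that rat's first principal component, point it toward stronger approach, and average its scores by cue and session. Then report those curves beside all three raw measures.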